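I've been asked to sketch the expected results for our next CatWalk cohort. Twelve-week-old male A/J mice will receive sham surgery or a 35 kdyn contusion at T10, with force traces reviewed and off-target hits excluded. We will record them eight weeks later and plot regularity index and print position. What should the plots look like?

Inconsistent impacts are everyone's first worry, but reviewing the traces covers that. What I notice is that I'm about to draw a healthy control bar for a stock whose performance I have never measured. Lines kept for generations bring along traits nobody wanted, and those end up on the experiment's account. I remember that Vgat-FlpO mice, engineered for access to inhibitory neurons, can seize after surgery before any neurons are deliberately destroyed, possibly owing to the insertion. The controls already show the supposed outcome.

So will my shams. Uninjured A/J mice have regularity around 50% and abnormal print positions, and mild contusion adds little, probably because both are already poor. I should sketch overlapping groups, which a reader could easily mistake for full recovery.

I couldn't have deduced where the deficit does show, but in A/J mice it is in paw support. I'll propose girdle support, the percentage of time on forepaws only or hindpaws only, as the primary plot, with four-paw support second. The evidence is thin, so I'll ask for a pilot and leave the direction open. We'll average at least three uninterrupted crossings per mouse, test two-sided against concurrent shams, and see whether any difference survives adjustment for speed.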